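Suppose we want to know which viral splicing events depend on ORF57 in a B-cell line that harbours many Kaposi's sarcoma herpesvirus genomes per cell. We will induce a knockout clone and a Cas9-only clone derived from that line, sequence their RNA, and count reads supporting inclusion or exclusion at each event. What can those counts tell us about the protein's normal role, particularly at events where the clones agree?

Begin with a read count. It reflects both how much transcript is present and what share is spliced that way. To remove abundance, take a ratio: percent spliced-in, or PSI, equals 100 × inclusion/(inclusion + exclusion).

The difference we want is PSI(parental) − PSI(knockout). It splits into two terms:

[PSI(parental) − PSI(control)] + [PSI(control) − PSI(knockout)].

The proposed experiment measures only the second and assumes that the first is zero. Yet induced Cas9-only clones of BCBL-1, a line of this kind, contain much less ORF57 than parental cells, even though they support lytic replication. The second term then compares a little protein with none. It still reveals real changes of about twofold, but a zero there says nothing about the first term.

The main step follows directly: measure the parental cells. Induce all three cultures together, for example with 1 mM valproic acid for 24 hours in BCBL-1. Place the control's ORF57 band on a dilution series of parental lysate, and probe an induction marker. Then obtain PSI by RT-PCR in all three. The equation holds separately for each event, so include several established targets as well as the unresponsive ones.

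Two branches follow for any null that the conclusion needs. When the control is low and parental cells alone differ from the knockout, the whole difference lies in the first term. Ask whether it tracks protein level by restoring ORF57 in the knockout in steps up to the parental amount. If it does, change to a control near that amount, using parental cells if no clone qualifies.

When the control has the parental amount, or all three splice alike, another assumption needs testing: that a long-established knockout behaves like a cell that has just lost the protein. An ORF57 blot cannot test this. Try acute depletion in parental cells, which allows little time for adaptation.

We therefore run three cultures, and infer little influence under these conditions only where the control matches parental expression, known targets respond and acute loss agrees.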